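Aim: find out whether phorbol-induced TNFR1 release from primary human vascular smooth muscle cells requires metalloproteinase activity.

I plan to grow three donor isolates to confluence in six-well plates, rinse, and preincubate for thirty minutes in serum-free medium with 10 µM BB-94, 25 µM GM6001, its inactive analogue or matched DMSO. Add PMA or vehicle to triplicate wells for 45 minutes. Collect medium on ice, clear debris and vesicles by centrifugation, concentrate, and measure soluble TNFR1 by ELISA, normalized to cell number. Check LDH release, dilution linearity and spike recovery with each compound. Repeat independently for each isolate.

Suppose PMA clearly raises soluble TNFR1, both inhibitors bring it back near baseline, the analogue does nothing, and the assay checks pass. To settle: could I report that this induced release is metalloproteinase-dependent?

An ELISA on medium tells us how much receptor is outside the cells, so we first need to ask how it got there. Reading it as shedding assumes that cleaved ectodomain dominates, yet vascular cells can also release full-length TNFR1 in vesicles, and damaged cells can contribute membrane fragments. Centrifugation reduces both, although removing the smallest vesicles depends on the force used. Any remaining vesicles would not readily explain an increase that disappears with two metalloproteinase inhibitors, and the claim concerns dependence on enzyme activity without specifying the released form.

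Primary smooth muscle cells might also contract, detach or become leaky after PMA in serum-free medium. The exposure is short, however, and acceptable LDH results argue against injury driving the signal. Forty-five minutes also leaves little time for changes in cell number or new receptor synthesis. Rinsing removes previously accumulated receptor, while vehicle wells show the ongoing basal release.

Could the inhibitors simply hide TNFR1 from the assay? Spike recovery and dilution linearity with each compound argue against that. Could they suppress release through an unrelated action? BB-94 and GM6001 are both zinc-binding hydroxamates, so they are not completely independent tests, but these are conventional concentrations for cells. Their agreement, together with the inactive analogue and matched DMSO, makes metalloproteinase inhibition much the simplest explanation. Their broad specificity would matter if we wanted to name ADAM17 or show that a particular enzyme cuts the receptor directly, but the proposed statement does neither. Likewise, PMA is an artificial stimulus, but phorbol-induced release is exactly what we set out to explain.

With that pattern across the three isolates, I am confident that the risk of a misleading conclusion is low, and none of these concerns calls for an additional experiment. We can go ahead as planned and report that PMA-induced TNFR1 release from these primary human vascular smooth muscle cells is metalloproteinase-dependent under the conditions tested.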